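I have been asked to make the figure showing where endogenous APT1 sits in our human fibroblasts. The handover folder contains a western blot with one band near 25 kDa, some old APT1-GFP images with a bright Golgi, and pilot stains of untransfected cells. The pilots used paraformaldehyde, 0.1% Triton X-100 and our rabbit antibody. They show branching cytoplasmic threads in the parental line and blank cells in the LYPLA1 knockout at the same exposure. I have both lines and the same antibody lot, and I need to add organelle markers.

Does the staining protocol need changing? Endogenous APT1 can show up on a blot yet be undetectable after ordinary permeabilization, probably because its epitope is masked. In that situation, parental and knockout cells look alike, and denaturing retrieval with SDS and heat is worth trying. Experience with that treatment differs among labs, so it needs its own knockout check.

Here, though, Triton already gives a clear pattern that disappears in the knockout. The antibody is reaching the endogenous protein. Retrieval would only add the risk of losing cells and extracting soluble protein, so I will keep the ordinary procedure.

1. I will grow parental and knockout fibroblasts on glass coverslips and process them together.
2. I will fix with paraformaldehyde exactly as in the pilot, then wash three times in PBS.
3. I will quench for 10 minutes in 50 mM ammonium chloride and wash three more times.
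4. I will permeabilize for 5 minutes in 0.1% Triton X-100 and rinse in PBS.
5. I will block overnight at 4°C in PBS containing 0.5% BSA.
6. I will apply rabbit anti-APT1 at the pilot dilution for 30 minutes at room temperature, together with mouse anti-TOM20 for mitochondria or mouse anti-GM130 for Golgi, then wash three times.
7. I will add the secondary antibodies for 30 minutes at room temperature, wash three times and mount.
8. I will image both lines with identical settings, using single stains to check bleed-through and confirming that the knockout is still blank.

The threads are probably mitochondria, which TOM20 will test. I will not adjust anything to match the GFP pictures, since a tag that large can shift APT1 to the Golgi and plasma membrane. For independent support, I can blot gradient-purified mitochondria and look for APT1 enriching with TOM20 as tubulin and GM130 drop away. I will seed the coverslips today.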